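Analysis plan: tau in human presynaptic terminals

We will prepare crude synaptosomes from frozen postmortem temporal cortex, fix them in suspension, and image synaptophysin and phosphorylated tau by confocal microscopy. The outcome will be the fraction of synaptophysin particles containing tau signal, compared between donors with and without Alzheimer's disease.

Scoring every particle as one terminal would let a clump assign one terminal's tau to another. Paraformaldehyde (PFA) clumps crude mouse synaptosomes even when brief, cold and quenched, while ethylene glycol bis(succinimidyl succinate), or EGS, adds no visible clumps. That difference is unquantified. For human material, PFA clumping is anecdotal and EGS performance is unestablished, so we will first compare unfixed, PFA and EGS aliquots at equal density in brightfield.

Our provisional protocol is 2–2.5 mM EGS in PBS for 10 minutes, then 50 mM glycine, pH 7.0, for 30 minutes at 4°C, followed by capture on positively charged glass. Spins and delays will be minimal and matched between groups.

Unfixed synaptosomes aggregate too, and neither the brightfield comparison nor serial dilution excludes this. We will therefore count particles positive for both VGLUT1 and VGAT, which largely mark different terminals.

If only PFA adds clumps or double positives, we will retain EGS. If they appear in every condition, we will reduce pelleting and delays and repeat the check before scoring tau.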